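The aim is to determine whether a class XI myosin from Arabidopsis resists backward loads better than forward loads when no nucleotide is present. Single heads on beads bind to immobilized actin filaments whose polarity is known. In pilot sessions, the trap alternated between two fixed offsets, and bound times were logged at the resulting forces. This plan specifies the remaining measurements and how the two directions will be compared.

The customary analysis would compare pilot lifetimes at equal plateau forces. That assumes the bond is unaffected by how the force arrived. A trap jump can load it thousands of times faster than a slow pull and can generate an asymmetry that slow pulling does not show. Neither a larger sample nor removal of short events would repair this, so our conclusion will rest on slow ramps.

1. Using the pilot preparation, we will keep the trap fixed and drive the stage to and fro along the filament. Stiffness times speed will be 5–6 pN/s, using 0.06 pN/nm and 90 nm/s, or 0.025 pN/nm and 225 nm/s if binding is weak.
2. We will accept attachments that start at zero force and reject any that form before the bead has recentered.
3. We will fit a line to the last 200 ms of each event to estimate r(F), the actual loading rate. Compliance reduces this rate and makes it vary with force.
4. We will calculate forward and backward detachment rates as k(F) = r(F)p(F)/S(F). Here p is the rupture-force histogram normalized to unit area, and S is the fraction of attachments reaching F.
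5. We will obtain confidence intervals by bootstrapping and apply a Kolmogorov–Smirnov test to the two sets of rupture forces.
6. We will confirm sensitivity with a complete, nucleotide-free dynein motor domain, which should withstand noticeably more force backward. Any truncated myosin will be checked for conformation against the intact head.
7. We will compare low-force rates with reciprocal unloaded lifetimes from fluorescence, allowing that vertical trap forces may hasten release.
8. We will plot pilot and ramp rates together for each direction. A mismatch will be reported as protocol-dependent asymmetry and explored by varying the jump's rise time.

The concern rests on one dynein fragment, and the loading spike is only a proposed explanation, with no known safe threshold. If the protocols agree for this myosin, the pilot data will be retained.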